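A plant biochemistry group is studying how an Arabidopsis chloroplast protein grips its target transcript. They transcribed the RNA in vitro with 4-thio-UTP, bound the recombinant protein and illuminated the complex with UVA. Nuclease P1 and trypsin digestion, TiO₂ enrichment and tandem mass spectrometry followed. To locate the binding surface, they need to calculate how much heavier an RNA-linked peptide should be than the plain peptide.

The usual calculation assigns one phosphate to each nucleotide, which wrongly assumes that P1's textbook products are all that reach the detector.

Begin with 4-thio-UMP at 340.0130 Da. Crosslinking removes H₂S, giving 340.0130 − 33.9877 = 306.0253 Da.

Now suppose P1 leaves the next nucleotide attached. That dinucleotide holds two phosphates. If its uncrosslinked nucleoside later breaks away and leaves the bridging phosphate behind, the shift becomes 306.0253 + 79.9663 = 385.9916 Da.

This route is hypothetical, but the product can be the leading adduct after TiO₂. It matches neither the monophosphate nor an intact dinucleotide, so even a minimal search needs both +306.0253 and +385.9916 Da, entered as cleavable adducts on any residue.

The sum would be unchanged if the extra HPO₃ sat on the peptide. Therefore, seek fragments with phosphate-free serine, threonine and tyrosine, and test an aliquot with lambda phosphatase, which should remove protein phosphates while sparing the nucleotide. Arithmetic cannot predict abundance, and the supporting evidence is confined to yeast, so measure the proportions for this complex.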